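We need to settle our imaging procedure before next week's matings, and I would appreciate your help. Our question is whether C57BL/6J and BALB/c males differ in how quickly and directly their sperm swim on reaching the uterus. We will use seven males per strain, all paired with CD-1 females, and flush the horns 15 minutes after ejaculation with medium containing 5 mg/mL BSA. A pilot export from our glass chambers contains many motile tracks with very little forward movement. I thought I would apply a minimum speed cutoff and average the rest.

Hold off on the cutoff and open the pilot video. Those slow tracks probably belong to sperm whose heads are stuck to the glass. Soon after ejaculation, something like three in four mouse sperm can be caught continuously or on and off, even at albumin levels that work well for epididymal cells.

A cutoff would leave a small, possibly unusual subset from each strain. Averaging everything is also misleading: with a share f stuck throughout, measured mean straight-line velocity is approximately (1 − f) × the free-swimming mean. Your priority is a chamber in which nearly all the cells stay free.

This week, coat both the slides and the coverslips. Clean and warm them, dip them in molten 0.5–1% agarose in water, and drain and dry them to leave a thin layer. Put each chamber together with the layers inside and a gap of about 100 µm. Just before loading, rehydrate it with 37°C medium and drain what is left over.

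Next, arrange a trial mating for each strain, because agarose is a reasonable candidate that still needs proving on your material. Put half of each fresh flush in a coated chamber and half in a plain one. Epididymal sperm stick too little to reveal a poor coating. From the videos, sort motile cells into free, intermittently stuck and continuously stuck groups. The last two together should come to about 10% at most, with no loss of tail activity. If they exceed that, search for breaks in the layer or switch to poly-HEMA and retest.

For the main experiment, keep your 15-minute collection and film after the same brief delay every time, as stickiness changes with time. Use tracks without attachment to calculate straight-line velocity, and divide it by curvilinear velocity for linearity. Present each male's attached share alongside these values. If the strains differ in attachment, analyze the data with and without the stuck cells and state whether the answer changes.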